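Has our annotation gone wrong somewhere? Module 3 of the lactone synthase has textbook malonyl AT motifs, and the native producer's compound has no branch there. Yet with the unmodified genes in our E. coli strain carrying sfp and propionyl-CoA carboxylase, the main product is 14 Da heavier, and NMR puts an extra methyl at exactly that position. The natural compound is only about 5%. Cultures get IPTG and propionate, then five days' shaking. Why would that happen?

Your annotation is probably right. Propionate plus the carboxylase can make methylmalonyl-CoA abundant while malonyl-CoA stays scarce, especially after growth stops. AT selectivity is only relative, so module 3 can end up loading mostly the wrong extender.

Add Rhizobium trifolii matC and matB (malonate importer and CoA ligase), then feed 20 mM neutralised sodium malonate at induction, keeping the propionate for modules that need it. This can reverse the ratio, though domains vary. Compare strains with and without matBC, each with and without malonate, sampling on days one, two and five. The natural compound's share and absolute titre should rise when both are present.

Meanwhile, try 0, 1, 5 and 20 mM propionate alongside your usual dose, though less feed may cost yield. Lowering propionyl-CoA carboxylase expression or boosting acetyl-CoA carboxylase may also help. If the ratio won't move, confirm by LC-MS that malonyl-CoA rose, resequence the plasmid, and only then consider swapping in a stricter malonyl AT.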